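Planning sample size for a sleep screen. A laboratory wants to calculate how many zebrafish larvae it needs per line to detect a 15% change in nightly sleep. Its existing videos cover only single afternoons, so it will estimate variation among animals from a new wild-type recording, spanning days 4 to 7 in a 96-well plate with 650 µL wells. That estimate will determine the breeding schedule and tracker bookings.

Seal both this plate and the screening plates with optical qPCR film, pressed onto dry rims over full wells and left on throughout. Larvae of this age tolerate the enclosure, despite concerns about oxygen. Open wells, even when replenished daily, undergo salinity swings that could distort the variance estimate. Their reportedly weaker behavior has not been proven to result from salt; check that sealed controls remain rhythmic.

Omit wells containing bubbles, which track unreliably, before estimating variance. Then divide the required sample size by the fraction of usable wells to obtain the number to load.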